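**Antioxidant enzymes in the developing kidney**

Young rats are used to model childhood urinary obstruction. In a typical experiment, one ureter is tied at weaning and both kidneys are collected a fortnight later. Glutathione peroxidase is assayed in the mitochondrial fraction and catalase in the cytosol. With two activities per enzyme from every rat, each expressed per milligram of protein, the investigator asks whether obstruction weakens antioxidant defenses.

Answering this requires rats that underwent the operation without ligation. Dividing one kidney's activity by its partner's assumes that the partner stayed normal, although it carries extra filtration and shares the injured animal's blood. If it raises its enzyme activity, the ratio suggests a loss where none occurred. If both kidneys decline, the ratio can stay near one. Two weeks of obstruction can substantially impair mitochondria on the open side, even while some antioxidant enzymes there rise.

1. Assign littermates to ligation or sham surgery, and collect them on the same day.
2. Fractionate sham, open and obstructed kidneys together, and assay at equal protein concentration.
3. Estimate the effect of obstruction as obstructed minus sham. Also calculate open minus sham and the within-rat difference, giving confidence intervals throughout.
4. Accept the open kidney as normal only where its interval against sham excludes a meaningful change, judging each enzyme separately.

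These cautions draw on sparse evidence from male mice. The open-versus-sham comparison tests whether they hold in growing rats.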